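Antibody staining for LRRK2 is meant to show which immune cells contain that protein. A protocol that succeeds on human cells may fail to separate normal mouse cells from those lacking the gene, probably because mice make less. Mice with extra gene copies do give a signal.

More generally, a test suited to a strong case can return zero for a weaker one, however often it is repeated.

**Exercise**

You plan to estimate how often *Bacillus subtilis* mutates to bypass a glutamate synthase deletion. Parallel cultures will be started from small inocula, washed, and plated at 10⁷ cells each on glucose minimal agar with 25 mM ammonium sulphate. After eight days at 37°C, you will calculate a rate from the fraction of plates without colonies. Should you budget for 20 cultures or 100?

**Solution**

Replication helps only if the event can register, and conditions chosen for a strong pathway may keep a weak one below threshold. Native assimilation resembles the human cells, and the bypass through reversed aspartase resembles the mouse cells. Probably because that bypass is inefficient, expect empty plates with either budget, and a misleadingly low upper limit on the rate.

The mice need more protein, but your adjustment belongs in the agar: raise the substrate before raising the numbers. Pilot 134 mM ammonium sulphate plus 74 mM urea, which readily yields suppressors, against standard agar and each addition alone. Use those counts to choose the inoculum and number of cultures. Since extra substrate may also let the parent grow and mutate on the plate, report your estimate as an apparent rate for that medium.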